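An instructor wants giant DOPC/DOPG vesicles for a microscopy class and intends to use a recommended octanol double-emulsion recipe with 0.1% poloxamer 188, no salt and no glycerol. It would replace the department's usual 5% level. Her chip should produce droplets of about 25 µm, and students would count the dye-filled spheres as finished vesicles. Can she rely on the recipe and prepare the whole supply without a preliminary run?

She needs a preliminary run, as the origin of the count shows.

Let s be the fraction of droplets that survive with their dye, and d the fraction of survivors that lose their oil. From N droplets, students will see Ns bright spheres, but only Nsd finished vesicles. A good result requires both factors to be high, and brightness reveals only s.

The recipe addresses s. In glycerol-free droplets of roughly 16 µm, survival can fall almost to zero when poloxamer is raised to 5%. Yet 5% succeeds elsewhere, and the difference between labs is unexplained. Meanwhile, 0.1% can leave d low, with caps lasting days. Neither factor can be assumed for her larger droplets.

To measure them, she should make small batches at 5% and 0.1% w/v, with core dye, labeled membranes and matching poloxamer delivery. Counting bare filled vesicles, B, and capped filled ones, K, gives d = B/(B + K). Few of either, with loose oil and a glowing medium, means low s. Low survival at both levels directs her to osmotic balance or handling, while ample B at 5% means she need not switch.

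If survival fails only at 5%, she should reproduce the whole recipe. That means 25 mg/mL 2:1 DOPG:DOPC in octanol, a core of 0.02% poloxamer in 0.5 M sucrose and a bath of 0.1% in 0.5 M glucose, both at pH 7.6, with no later addition. A diameter-to-height ratio of 1.2 calls for a dewetting channel about 21 µm high, traversed near 1 mm/s for about 30 seconds.

If d stays low, she can try what helps smaller droplets: slower confined flow, more lipid, more DOPG or, for some samples, a minute at 2,000 × g. She should make the class supply once B is high enough.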